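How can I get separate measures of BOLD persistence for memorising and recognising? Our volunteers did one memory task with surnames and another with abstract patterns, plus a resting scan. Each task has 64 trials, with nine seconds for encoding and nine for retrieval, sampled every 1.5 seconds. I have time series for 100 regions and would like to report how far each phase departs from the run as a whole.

The whole run is a misleading baseline. Six points are too few for an exponent, so you must join segments, and that generally lifts the Hurst exponent H, possibly by a few tenths, to near that of segmented rest. Both phases could look more persistent through processing alone.

Instead, cut nine seconds from each phase onset and join the pieces in order, giving 384 points per region, phase and task. Cut rest into nine-second pieces, shuffle them and match that total.

Next apply detrended fluctuation analysis. Demean each series, take its cumulative sum, remove a quadratic within windows of size s, and compute the root-mean-square residual F(s). Average F(s) across sessions. H is the slope of log F against log s over small scales that are straight in every condition.

Compare phases, tasks and segmented rest region by region, because global means can hide large differences. Shuffling individual points should return about 0.5. The rise depends on timing and regional engagement, so check yours against the intact runs. Report H as a comparative index of short-scale structure.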